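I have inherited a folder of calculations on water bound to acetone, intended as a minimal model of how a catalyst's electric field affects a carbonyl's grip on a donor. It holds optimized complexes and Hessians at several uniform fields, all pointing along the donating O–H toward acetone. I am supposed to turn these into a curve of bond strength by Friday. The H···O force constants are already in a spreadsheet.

Plotting that column is tempting, but it only tells me how stiff the bottom of the well is. I need the cost of separating the partners while the field stays on.

So the missing jobs are the monomers. I will relax water and acetone separately at every field, dipoles aligned and automatic reorientation off. Borrowing zero-field energies would be a serious mistake, since polar acetone gains plenty from the field without any partner. With consistent, basis-extrapolated CCSD(T) energies, my curve is D = E_water(F) + E_acetone(F) − E_complex(F). I should check that the conformer never switches and mention that D includes deforming and turning the molecules.

What would back it up? Contact distances may sit still while binding increases. The Hessians give me something more useful, the donor O–H frequency, whose change from zero field I can compare with free water's. I expect a growing red shift to accompany rising D beyond roughly 0.5 V/Å, though that figure comes from simpler dimers and needs checking here. If the frequency drops while D stalls or dips, I will not claim strengthening.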